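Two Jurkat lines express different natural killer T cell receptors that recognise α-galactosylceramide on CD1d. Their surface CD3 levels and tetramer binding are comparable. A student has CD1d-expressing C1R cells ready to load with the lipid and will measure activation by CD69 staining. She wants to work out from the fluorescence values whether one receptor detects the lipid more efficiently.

CD69 accumulates towards a plateau, so its level reflects both signalling strength and elapsed time. As a simple illustration, write the signal above background as R = M(1 − exp(−kt)), where M is the plateau, t is time and k depends on receptor and dose.

When kt is small, R is approximately Mkt, so two lines sharing M differ in proportion to their rates. When kt is large, R approaches M and k drops out. An overnight measurement can therefore erase the very difference she wants, even one of about tenfold in sensitivity.

It follows that she should measure during the rise, at about 4 hours. Anti-CD3 controls accumulate CD69 too, so they need the same incubation and should match between lines. After titrating the lipid, she can calculate the gap as the weaker receptor's dose divided by the stronger receptor's dose at equal response.

The model cannot supply the best hour, and experimental support is narrow. Sampling at 2, 4, 6 and 20 hours will show when her stronger line is detectable and still rising.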